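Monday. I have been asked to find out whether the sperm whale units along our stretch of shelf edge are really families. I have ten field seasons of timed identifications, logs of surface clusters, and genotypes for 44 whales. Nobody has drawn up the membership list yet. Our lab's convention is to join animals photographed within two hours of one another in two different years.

That convention never forgets a link. Converging families could become one densely connected unit, lowering its mean relatedness without leaving any telltale single bridge.

So I will first build yearly networks, weighting pairs by days clustered together divided by their average number of days identified. Where modularity exceeds about 0.3, I will follow the subsets through time. A lasting shift from apart to nearly always together means I retain the original units and note when they merged. Irregular company means one unit with marked modules. That distinction takes judgement, so I will test kinship under both groupings.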